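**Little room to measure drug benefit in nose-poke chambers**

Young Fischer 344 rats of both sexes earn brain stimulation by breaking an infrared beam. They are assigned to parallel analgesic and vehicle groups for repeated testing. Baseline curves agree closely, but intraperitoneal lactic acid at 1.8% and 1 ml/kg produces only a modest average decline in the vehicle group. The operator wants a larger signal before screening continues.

Most people would first strengthen the acid for every rat. Split the data by sex instead, because barely affected males may be diluting an adequate female response. Males can require triple the concentration, about 5.4%. Never extend that increase to females, whose responding can nearly vanish after one injection and remain reduced two weeks afterward. Evidence for this persistence is thin, and sex effects vary between labs, so confirm sensitivity in your chambers.

**Remedy**

1. Obtain five sessions with sigmoid-fitted maximal rate (Rmax) and half-maximal frequency (EF50) within 15% of their means.
2. Titrate upward in a few rats per sex, measuring Rmax before minus after and log EF50 after minus before.
3. Stop at comparable, partial Rmax reductions, probably around 1.8% for females and 5.4% for males.
4. Reinject only animals back at their original baselines, because daily change scores mask persistent suppression.
5. Verify Rmax rescue with ketoprofen (3 mg/kg subcutaneously, 30 minutes before acid).
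6. Compare drug with vehicle within each sex and state the concentration. Matched behavior does not establish matched pain.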